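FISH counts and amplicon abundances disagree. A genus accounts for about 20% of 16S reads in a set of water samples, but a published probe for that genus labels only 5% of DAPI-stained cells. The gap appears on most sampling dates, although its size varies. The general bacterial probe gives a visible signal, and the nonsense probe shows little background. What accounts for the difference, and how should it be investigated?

My best bet is that the reads overstate the genus, because read share and cell share measure different things. A genus with several rRNA operons, among neighbours with one or two, can produce a fourfold gap, and that gap will vary as the community changes. Primer bias can add to it. Look up copy numbers in rrnDB and roughly correct the whole community's abundances.

Check the denominators at the same time. DAPI includes archaea and cells with too few ribosomes to detect, so a visible general probe signal isn't enough. If that probe labels only half the DAPI cells, your 5% is 10% of detectable bacteria. Confirm too that both methods sampled the same size fraction.

Next, the probe may miss part of the genus. Check its coverage with SILVA TestProbe, and against your ASVs if they span its site. A gap that tracks one ASV suggests a mismatch, which calls for a redesigned probe if that ASV really belongs to the genus. Database labels can lump close relatives (the freshwater Limnohabitans tribe Lhab-A2 appears to include Polaromonas relatives), so first check its position in a tree, aligning it afresh with references from all neighbouring genera.

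If coverage is good but cells are dim, run a formamide series with a cultured positive control, then try helper probes or CARD-FISH on a few dates. Higher counts would show that FISH was missing cells.

Should the gap persist, metagenomes from three or four samples, scored with single-copy genes, give an independent estimate. Meanwhile, report the two measurements separately.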